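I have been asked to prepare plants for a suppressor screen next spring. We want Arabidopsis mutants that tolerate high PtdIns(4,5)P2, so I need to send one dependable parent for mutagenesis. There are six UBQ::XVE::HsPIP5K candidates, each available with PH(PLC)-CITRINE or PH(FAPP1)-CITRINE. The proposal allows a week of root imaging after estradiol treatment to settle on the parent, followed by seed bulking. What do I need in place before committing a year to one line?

The usual move would be to take whichever candidate recruits PH(PLC) to the plasma membrane best, but that could lose me the strongest parent. With this construct, the sensor is still cytosolic in roots after 48 hours on 0.5 µM estradiol, although the seedlings undergo a massive conversion of PtdInsP to PtdInsP2. I could reject all six while holding exactly the line we need.

Perhaps native proteins outcompete the sensor, or the lipid turns over too quickly, or most of it lies outside the membranes I would image. The explanation is unsettled, and I can choose a parent without it.

What matters most is measuring the lipids themselves. For each candidate I will set up three estradiol replicates and three mock replicates, with three six-day-old seedlings apiece. That comes to 36 samples. Because the conversion grows with dose and time, all candidates must get the same induction, and I will match it to the one intended for the screen.

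Each sample gets 10 µCi of ³²P-orthophosphate for roughly 20 hours, so I should order at least 360 µCi. Then I will extract the lipids, separate them on thin-layer chromatography plates, and read the PtdInsP and PtdInsP2 spots by phosphorimaging. I am looking for PtdInsP to fall and PtdInsP2 to climb against each candidate's own mock.

The microscope time can go to the PH(FAPP1) versions. That sensor reports the substrate, PtdIns4P, and it loses its mainly plasma membrane localization after two days on 0.5 µM estradiol. I will count this as a qualitative sign of activity and leave the ranking to the plates.

In the handover I will say that the parent overproduces PtdInsP2 at the seedling level, since these extracts cannot tell me where it collects. The candidate with the largest consistent shift goes for mutagenesis.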